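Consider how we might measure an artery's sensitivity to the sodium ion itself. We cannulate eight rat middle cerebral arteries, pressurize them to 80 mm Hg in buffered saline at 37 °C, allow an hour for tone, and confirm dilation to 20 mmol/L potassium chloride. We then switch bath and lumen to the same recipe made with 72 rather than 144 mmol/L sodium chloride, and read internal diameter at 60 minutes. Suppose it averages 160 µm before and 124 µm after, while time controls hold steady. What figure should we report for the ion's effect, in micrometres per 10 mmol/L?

The obvious calculation divides a 36 µm narrowing by a 72 mmol/L fall in sodium, giving 5 µm per 10 mmol/L. The steady time controls tell us that the solution change caused the constriction.

To assign that figure to sodium, however, we need the other changes in the solution to be unimportant. By omitting the salt without replacing it, we also removed 72 mmol/L of chloride and lowered osmolality by roughly 130 mOsm/kg, from about 300 to 170. That is a severe hypotonic challenge. Smooth muscle cells swell, which can depolarize them and admit calcium through voltage-gated channels. Lower external chloride also favours chloride efflux and depolarization. Both effects push towards constriction and could account for much or all of what we saw. Our time controls experience neither, and the potassium test shows only that the vessels were responsive.

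We can separate these effects by replacing the missing sodium chloride with N-methyl-D-glucamine chloride, keeping chloride, osmolality and pH constant. A further group, with osmolality restored by mannitol, would show how much of the original response depends on hypotonicity. We would also need several sodium concentrations before quoting a slope, since two points cannot show that the response is linear.

We therefore have no figure to report for the sodium ion itself. We can report that halving sodium chloride without osmotic replacement narrowed the arteries by 36 µm, or 22.5%.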